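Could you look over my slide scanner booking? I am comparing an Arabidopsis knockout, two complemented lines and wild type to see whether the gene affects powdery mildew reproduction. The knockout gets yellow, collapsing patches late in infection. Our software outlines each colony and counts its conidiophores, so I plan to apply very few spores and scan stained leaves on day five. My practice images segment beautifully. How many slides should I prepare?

Allow for ten or more leaves per line and treatment, all from separate plants, but change the infection first. The low dose that suits your software can delay the knockout's collapse until after you scan. With living tissue still available, the fungus may look equally successful on all four lines.

Expose the lines together, at three weeks old, to roughly 100 conidia/mm², confirmed on agar-coated coverslips. Stain with trypan blue on day seven. Turn off colony outlining, because the colonies will overlap. Have the scanner sample five random 0.16 mm² tiles per leaf, and make sure it retains necrotic and fungus-free tiles. Divide the summed mature conidiophores by 0.8 mm² to get one value per plant, then repeat the inoculation independently.

Keep your original design as a test of early resistance, and include uninoculated plants to exclude spontaneous lesions. Complementation should restore late sporulation if the gene is responsible.

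This schedule has little testing across mutants, so run a pilot and book the scanner for about three days after patches emerge.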